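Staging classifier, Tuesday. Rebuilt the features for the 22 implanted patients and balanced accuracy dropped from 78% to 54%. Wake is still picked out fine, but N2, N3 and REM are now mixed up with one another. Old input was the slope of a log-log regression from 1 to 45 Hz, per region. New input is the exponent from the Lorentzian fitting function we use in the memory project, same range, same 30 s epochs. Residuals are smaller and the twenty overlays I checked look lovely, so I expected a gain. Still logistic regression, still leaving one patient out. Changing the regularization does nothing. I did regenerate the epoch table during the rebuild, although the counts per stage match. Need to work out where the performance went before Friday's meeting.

My best bet is that the Lorentzian moved the stage information into the knee, which I discarded. In intracranial spectra, its exponent tends to separate wake from sleep but barely differs among N2, N3 and REM, which matches my errors. A straight slope steepens as the knee drops, as it does in N3, so it can fit worse yet classify better.

- First, I'll run the old slopes through the new epoch table, since matching counts don't prove alignment. If 78% doesn't return, I'll rejoin labels by patient and epoch onset.
- If it does, I'll plot knee frequency by stage and classify on log knee frequency plus exponent, though N2 and REM may still overlap. If the function returns k, the frequency is k^(1/exponent).
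- If knees jump around or hit bounds, the parameters are probably trading off, so I'll fix the exponent per patient and region, ignoring stage, and refit.

Failing that, I'll use the old slope on Friday.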